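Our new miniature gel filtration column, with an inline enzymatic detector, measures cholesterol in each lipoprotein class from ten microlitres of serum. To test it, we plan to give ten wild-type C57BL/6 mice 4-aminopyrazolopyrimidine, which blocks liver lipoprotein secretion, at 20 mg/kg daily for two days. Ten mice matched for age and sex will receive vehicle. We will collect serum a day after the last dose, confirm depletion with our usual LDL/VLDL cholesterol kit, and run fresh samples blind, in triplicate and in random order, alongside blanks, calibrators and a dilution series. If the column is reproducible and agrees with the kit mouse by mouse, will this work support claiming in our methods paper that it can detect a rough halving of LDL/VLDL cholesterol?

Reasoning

Wild-type mice carry most of their cholesterol in HDL, so the LDL/VLDL signal will be small even before treatment. Taking a typical value of 10 to 20 mg/dl, ten microlitres contain one to two micrograms, and halving that leaves roughly one to three nanomoles. That is within reach of enzymatic detection, and the blanks and dilution series will show directly whether this detector remains quantitative there.

Next I wonder whether the large HDL peak could spill into the LDL region, particularly since blocking liver secretion can lower HDL too. Substantial spillover would inflate the column's values relative to the kit's. Such kits generally separate the classes chemically, while the column separates by size, so the two are unlikely to make the same error in every mouse. Agreement across both treated and vehicle animals would answer that concern, and the claim does not require resolving LDL from VLDL.

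The drug might also give something other than an exact halving. But its job is only to supply serum with lower concentrations, and the kit will establish the actual fall. The individual mice and the dilution series together should cover a twofold range, so the claim does not rest on assuming that a particular dose has a particular effect.

That leaves the number of animals. If variation between mice were around 25% of the control mean, ten per group would give a standard error for the difference of about 11%. A 50% fall would be more than four times that. Triplicates will measure the instrument's repeatability separately, while blind runs in random order keep drift and judgement about peak boundaries from lining up with treatment.

Yes, I am confident that reproducible results agreeing with the kit mouse by mouse would support the claim that the column detects a rough halving of LDL/VLDL cholesterol. Go ahead as planned.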